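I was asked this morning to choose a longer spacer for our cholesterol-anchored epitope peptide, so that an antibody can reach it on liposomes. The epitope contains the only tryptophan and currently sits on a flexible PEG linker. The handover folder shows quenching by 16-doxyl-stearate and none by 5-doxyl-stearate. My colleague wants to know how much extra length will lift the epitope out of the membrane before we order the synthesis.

I don't yet know that it needs lifting. Buried tryptophan usually responds to both probes, and 16-doxyl alone can quench an exposed one, probably by snorkeling upward. That gives me no depth to convert into spacer length. I'll compare acrylamide quenching slopes and emission spectra with and without liposomes, alongside untagged peptide. I'll also confirm binding with di-8-ANEPPS, since free peptide looks exposed too. If bound peptide keeps most of its slope and emits near 350 nm, burial is no reason to redesign. Only strong protection with a blue shift would persuade me otherwise.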